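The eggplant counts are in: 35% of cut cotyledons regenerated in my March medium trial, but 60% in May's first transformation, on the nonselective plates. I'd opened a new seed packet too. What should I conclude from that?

Your eggplant regenerates well enough after inoculation to carry on, but you can't yet say why it improved. With only 20 or 30 explants per run, that gap could be chance. Otherwise, the candidates are:

1. The new seed gave more vigorous cotyledons.
2. The transformation procedure helped, through preculture, soaking, the clearing antibiotic or Agrobacterium itself.
3. Your cutting, seedling age or growth conditions changed.

Check first that the 35% wasn't averaged over poorer media. If the cause matters, test both packets with direct plating and the full procedure, using about 50 explants per combination and no selection. If the old seed is gone, just compare the procedures.

Otherwise, keep May's method and packet, and size future experiments by confirmed transformants per explant, which will be well below 60%.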